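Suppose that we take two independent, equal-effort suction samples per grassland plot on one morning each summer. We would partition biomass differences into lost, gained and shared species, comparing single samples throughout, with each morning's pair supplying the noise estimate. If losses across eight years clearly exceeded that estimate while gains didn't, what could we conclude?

Best answer: You are estimating noise from the survey's own data, which can hide an effect if the estimate contains it. Shuffling individuals between years does this, since retaining annual totals builds the decline into the baseline. People with one sample per visit avoid that by randomly halving it.

For decline to get in, though, the baseline must span time, and yours comes from a single morning. Your pairs already provide a true zero-year point, so use them as planned. You could conclude that more biomass is being lost with species dropping out of the catch than sampling noise explains, without matching gains. Describe those species as no longer detected, since they may just be scarce.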